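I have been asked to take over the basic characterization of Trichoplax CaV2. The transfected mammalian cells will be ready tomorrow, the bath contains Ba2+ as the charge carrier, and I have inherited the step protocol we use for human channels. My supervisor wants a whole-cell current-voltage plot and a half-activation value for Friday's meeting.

The pairing of this particular channel with barium is what catches my eye. Its Ba2+ responses get progressively smaller as pulses are repeated. If I climb through the voltages as usual, the last steps will be too small, and my midpoint will probably be too negative. I could slow down, but even a full minute at -100 mV leaves the decay in place.

So I need a hyperpolarizing prepulse inside every sweep. I will program a baseline at -100 mV, then 50 ms at -200 mV, then immediately the test step, initially 200 ms long. Tests will run from -50 to +80 mV, separated by 30 s back at holding.

Before trusting a curve, I will repeat +10 mV with and without the prepulse in each of Ba2+ and Ca2+. It should steady the former and do nothing to the latter. That check matters because the mechanism is unexplained. I must also watch for rising leak at -200 mV. If amplitudes still slide, I probably have a separate problem.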